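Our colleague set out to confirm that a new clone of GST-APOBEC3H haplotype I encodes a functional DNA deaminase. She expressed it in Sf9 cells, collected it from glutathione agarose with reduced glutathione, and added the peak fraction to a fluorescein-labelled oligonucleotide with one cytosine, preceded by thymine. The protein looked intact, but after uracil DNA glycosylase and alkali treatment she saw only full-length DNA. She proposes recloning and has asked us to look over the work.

Recloning is premature, because she has tested only the eluate. This fusion can be active on its resin yet undetectable in the assay once released. The evidence is limited to one construct and the mechanism is unknown, so she cannot count on faster handling or RNase to repair that fraction.

The change that matters is to omit elution. She should capture a fresh batch alongside the E56A catalytic mutant, rinse in cold PBS with 250 mM NaCl and 1% Triton X-100, and rinse again without detergent. The beads then become a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

Refrigerated beads also lose activity, so she should straight away give 18 µL of slurry 2 µL of her substrate at 1 µM. After two hours of mixing at 37°C, the supernatant can go through her existing workup. A band that requires both wild-type enzyme and glycosylase would clear the clone. If a protein-matched eluate from that batch stays blank, elution is the likely culprit.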